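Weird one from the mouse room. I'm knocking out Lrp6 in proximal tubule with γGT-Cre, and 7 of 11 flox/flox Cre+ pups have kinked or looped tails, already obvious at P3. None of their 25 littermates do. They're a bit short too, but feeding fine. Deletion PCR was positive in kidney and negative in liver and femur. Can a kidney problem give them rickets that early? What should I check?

Rickets is very unlikely at P3, because the placenta supplies minerals until birth. My bet is that you're deleting Lrp6 in the developing spine, where γGT-Cre can recombine even when long bone tests negative. Kinked and looped tails are a classic result of reduced Lrp6, and patchy deletion would explain 7 of 11. Liver and femur come from other lineages, so they could easily miss it.

I'd check in this order:

- Run the deletion PCR on kinked tail, vertebrae and discs, with skin removed and kidney as the positive control. Test spinal cord separately.
- Do Alcian blue and alizarin red preps or microCT, including straight-tailed mutants. Fused, wedged or half vertebrae mean a patterning defect, whereas rickets widens long bone growth plates. Look for spina bifida too.
- Cross the Cre to a tdTomato reporter and examine E10.5 to E12.5 embryos and newborn spines. Which cells recombine is uncertain, so look at tail bud, somites, notochord and neural tube. This catches populations too small for bulk PCR.
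- Look at Cre-positive mice without floxed alleles for a transgene effect. Normal Cre-positive heterozygous littermates already argue against that.

Germline deletion is unlikely, since liver and femur would carry the deleted band. If the spine shows no recombination or malformation, measure phosphate, calcium, alkaline phosphatase and BUN.

If Cre is active there, even straight-tailed mutants are suspect for bone work, especially body length and whole-body BMD. Switch to an inducible driver, such as Slc34a1-CreERT2, and induce after weaning.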